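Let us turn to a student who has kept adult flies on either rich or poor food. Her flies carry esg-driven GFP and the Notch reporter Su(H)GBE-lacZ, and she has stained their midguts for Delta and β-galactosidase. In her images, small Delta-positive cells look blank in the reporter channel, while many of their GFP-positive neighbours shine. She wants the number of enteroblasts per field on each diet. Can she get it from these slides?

You may remember that those blank cells matter when we measure Notch in stem cells. Their low activity escapes Su(H)GBE-lacZ, so for that job we use E(spl)mβ-lacZ and confirm that Notch RNAi removes the faint signal. But listen to her question. She is counting enteroblasts, whose strong activity is just what her reporter detects well. She should go ahead, count the β-galactosidase-positive, Delta-negative progenitors in equal fields from the same gut region, and compare the diets. The slides she has will do.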